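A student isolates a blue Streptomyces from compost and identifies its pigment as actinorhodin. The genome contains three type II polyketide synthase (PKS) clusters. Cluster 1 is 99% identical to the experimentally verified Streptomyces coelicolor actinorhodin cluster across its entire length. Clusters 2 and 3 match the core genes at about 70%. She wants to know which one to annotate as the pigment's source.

Annotate cluster 1, the best match.

**When can the best match mislead?** When candidates match only moderately, core gene scores mostly reflect ancestry. A weaker match carrying the product's distinctive tailoring genes may then make the whole molecule, although laboratories report mixed results on this.

**Does that apply here?** No. Cluster 1 is nearly identical to a complete, verified cluster, including its tailoring genes, which is strong evidence.

**How can she check the assignment?** She can inactivate its ketosynthase, confirm that the pigment disappears, and restore production by complementation.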